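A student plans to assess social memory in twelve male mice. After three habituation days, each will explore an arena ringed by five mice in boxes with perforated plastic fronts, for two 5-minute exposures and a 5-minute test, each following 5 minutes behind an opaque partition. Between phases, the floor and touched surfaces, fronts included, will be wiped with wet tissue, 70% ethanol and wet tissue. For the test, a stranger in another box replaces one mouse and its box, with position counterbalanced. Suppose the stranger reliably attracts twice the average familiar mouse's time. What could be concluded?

I picture the subject's half hour. He is already used to the arena, meets five mice twice, and waits behind a partition between visits. The last wait is only five minutes, well within the span of mouse social memory, and the partition hides the swap. When it lifts, he has to find out what has changed mainly by sniffing.

Could the cleaning disrupt that? Ethanol is irritating, but the final wet wipe and the wait should leave little behind, and the mice keep supplying their own odours through the perforations. Wiping the fronts also reduces his own scent marks, which might otherwise tell him where he has already been. Any residue would have to single out one position to create the preference, and the shared cleaning and counterbalancing make that unlikely.

Then I picture the stimulus mice. The four familiar ones have been confined for about twenty minutes when the stranger arrives, freshly handled and in another box. He may be more active or smell of stress, which could attract some attention. To explain the result, though, that would have to double investigation by itself. He has the partition period to begin settling, while the others have just been disturbed by the wiping, and a matching, cleaned box offers little novelty beside an unfamiliar animal. I would expect a modest contribution. Moving a familiar mouse into a fresh box on some trials would measure it.

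I would conclude that these males distinguish a stranger from recently encountered mice and prefer investigating it, which is reasonable evidence of short-term social recognition memory. The result would not show that they remember all five as separate individuals, since a sense of familiarity is enough, or that the memory lasts beyond the few minutes tested.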